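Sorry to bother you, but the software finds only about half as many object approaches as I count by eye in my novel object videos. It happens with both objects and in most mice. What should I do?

First check which body point the software uses. My best bet is that it scores the center of the mouse, while you score the nose. A mouse often stretches forward to sniff with its body outside the object zone, which would lose approaches at both objects in most animals. Switch to nose tracking, with a zone extending about 2 cm beyond the object's edge, and reanalyze. You shouldn't need to film again.

If it already uses the nose, take one video, note the times of ten missed approaches, and replay them with the tracking overlay on. If the nose enters the zone but nothing is counted, a minimum duration or other filter is probably discarding brief sniffs. Lower the minimum to about 0.1 to 0.2 seconds and remove any speed or distance requirement. If several quick visits become one, shorten the gap allowed for merging them, or tighten a zone so large that the mouse never leaves it.

If the marker vanishes or jumps to the tail near the object, the problem is detection. Adjust the contrast threshold and check that any mask over the object doesn't hide the nose. If the zone sits off the object, redraw it for each video, since objects and arenas shift during cleaning.

Tune the settings on three or four videos, then freeze them and test on five or so others, scored by hand blind to group and, if possible, to which object is novel. Use the same definition for both methods, usually nose within 2 cm and pointing at the object, excluding sitting on top. Compare exploration time as well as counts, because the discrimination index is normally calculated from time, and check that agreement is similar for both objects.

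If your software can't follow the nose reliably, DeepLabCut or SLEAP can usually do it from existing videos. For just a few dozen trials, though, blind hand scoring in BORIS is probably quicker and is perfectly publishable.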